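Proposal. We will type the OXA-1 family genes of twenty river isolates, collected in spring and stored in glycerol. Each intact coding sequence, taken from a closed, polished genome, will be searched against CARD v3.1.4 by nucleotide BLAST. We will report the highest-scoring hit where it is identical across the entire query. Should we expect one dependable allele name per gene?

Review. Naming by best hit in this family brings a known ambiguity to mind. The release includes OXA-33 and OXA-140, both incomplete copies of OXA-4, and short reads from that one gene can end up under several names. For that to happen, however, the query must fit the partial entry as well as it fits the whole one.

Your queries are entire genes. An OXA-4 sequence will align over 831 bp to its own entry, outscoring the 768 bp and 705 bp copies, neither of which could cover the query. It also includes every position separating it from OXA-1. Expect a dependable name for each gene meeting your criterion, and proceed as written.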